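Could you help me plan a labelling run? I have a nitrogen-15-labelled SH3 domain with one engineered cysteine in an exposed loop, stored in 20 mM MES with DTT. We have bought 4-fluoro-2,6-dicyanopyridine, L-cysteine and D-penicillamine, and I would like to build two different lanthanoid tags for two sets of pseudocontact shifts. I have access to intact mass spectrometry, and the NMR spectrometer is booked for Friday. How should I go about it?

The step that decides success is condensing the aminothiol onto both nitriles, which takes **0.5 M aminothiol and 300 mM NaCl**. Related cyanopyridine chemistry might tempt you to use 10 mM cysteine overnight. Expect that to convert neither nitrile in salt-free buffer, and only one with salt present.

1. On Wednesday, make sure the domain is reduced, then remove the DTT. Leave 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C. Your loop cysteine must be highly accessible to solvent.
2. On Thursday, wash out the spare reagent by exchanging into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl. Split the sample in two.
3. Give one half cysteine and the other penicillamine. Each mixture should end up with 0.5 M aminothiol, 300 mM NaCl, 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, which keeps cystine from precipitating. Adjust to pH 7.5 and allow 30 minutes at 25 °C.
4. Measure both masses. Relative to unlabelled protein, you want +335 Da with cysteine and +391 Da with penicillamine. Gains of 231 or 259 Da, respectively, mean one addition, and 127 Da means none. If you see those, look first at your salt and aminothiol concentrations.
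5. Once both additions are confirmed, switch to low-salt NMR buffer. Add 6850 M⁻¹ cm⁻¹ to the domain's extinction coefficient at 280 nm for the cysteine tag, or 5400 for the penicillamine tag, so that you do not overestimate the protein.
6. On Friday, titrate in roughly 0.6 lanthanoid ions per tag. Much more can broaden peaks and precipitate your sample.

The recipe works on several proteins, although how much salt helps each one is poorly established. If your domain needs gentler treatment, follow its mass over time at several salt and aminothiol concentrations.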